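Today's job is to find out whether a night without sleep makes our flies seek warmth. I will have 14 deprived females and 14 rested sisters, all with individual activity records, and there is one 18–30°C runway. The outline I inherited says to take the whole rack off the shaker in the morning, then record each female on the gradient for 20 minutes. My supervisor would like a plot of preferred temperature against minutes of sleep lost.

The females waiting in that rack will be catching up on sleep. Two hours of recovery can erase the warm shift, and 28 trials of 20 minutes would take over nine hours before handling. The natural daytime rise in preference would be mixed in as well.

I don't need such long trials. That convention comes from testing crowds, whereas a fly by herself settles in roughly three minutes. I'll put each female in, leave her be for three minutes, and take a single temperature at her resting spot. I can skip the recording.

With a minute to swap flies, the whole set takes 28 × 4 = 112 minutes. I'll fix a two-hour slot, alternate deprived and rested females, and stagger removal from the shaker so that every deprived fly has the same brief wait.

Only one lab's work backs this timing, so beforehand I'll try spare flies at 3, 10 and 20 minutes, about a dozen each. I'll wait longer only if the drift matters beside the 1–2°C effect I expect.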